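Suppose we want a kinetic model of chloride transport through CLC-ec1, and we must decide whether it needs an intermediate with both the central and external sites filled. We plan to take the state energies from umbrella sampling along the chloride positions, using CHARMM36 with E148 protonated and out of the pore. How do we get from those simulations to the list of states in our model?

These maps are assembled from many short runs, each holding the ions near one position. Everything else gets averaged only as far as it happens to move during the run.

Now look at F357. It touches chloride through its backbone, so you might ignore its side chain. Yet hold its χ1 near −160° and our intermediate is a minimum. Hold it near −70°, or leave it free in short windows, and that minimum is gone. The ions also shift which rotamer is preferred. An ordinary map hides all this, and your kinetic scheme would inherit whatever mixture the windows visited.

So make two maps, one restrained at each angle. Space the windows 0.5 Å apart, bias the ions at 20 kcal/mol/Å², run 500 ps, and drop the first 50 ps. Label each map with its rotamer.

Next, compute the χ1 profile at every occupancy, using windows 10° apart at 20 kcal/mol/rad². Do it from both starting rotamers. That tells you whether your calculations agree with each other, although this test hasn't been measured against other ones.

Can you now just take the map with the well? No. Rare flips might have hidden a real state, or the restraint might be propping up an unfavorable one. You have to weight the rotamers, and this is the step that decides your model. Bias χ1 together with the ion positions, continue until both starts give the same surface, and integrate the torsion out. With z standing for the ion positions, W(z) = −kT ln ∫ exp[−W(z,χ1)/kT] dχ1.

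Should that map conflict with experiment, look into the force field and protonation states. Take your state energies from it, and give the doubly occupied intermediate a place in the scheme if its well survives.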